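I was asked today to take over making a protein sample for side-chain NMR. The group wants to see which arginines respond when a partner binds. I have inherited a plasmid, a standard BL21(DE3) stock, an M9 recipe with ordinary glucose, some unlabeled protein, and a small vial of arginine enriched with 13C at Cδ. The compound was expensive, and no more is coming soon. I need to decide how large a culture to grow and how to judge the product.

My instinct is to total the arginine in new cells and product, which comes to 30–50 mg/L, and let feedback inhibition take care of the rest. But these cells can make their own, and that total is only about half of what good labeling needs. The dose curve is a sigmoid, with little incorporation up to roughly 40 mg/L and better than 85% at 80–120 mg/L. Stretching the vial over twice the medium would cost me well over half the enrichment.

So I fix the concentration first. My volume in liters is the milligrams of free arginine divided by 80, or by 100–120 if I want margin. I must read the vial, too. A hydrochloride needs 1.2 times the mass, and a trifluoroacetate needs cation exchange, with dilute ammonia to elute the free amino acid.

On the day, I will add the compound near OD600 0.6, wait half an hour, induce, and harvest after about three hours at 37 °C.

How will I know it worked? Others have had mixed results, and the numbers rest on little evidence, so I need 1H–13C HSQC spectra of my product and a concentrated unlabeled sample. Methyls are at natural abundance in both, so their mean height ratio, labeled over reference, gives a scale factor s. The corresponding ratio for each arginine Cδ–Hδ peak, around 43.5 and 3.1 ppm, is R. I will drop noisy reference peaks and average 0.011 × R/s. If the β and γ positions are deuterated, I should look about 0.2 ppm lower in carbon and remember that sharper lines can flatter the estimate.

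Any switch of strain, density or induction length, or to D2O, calls for small cultures from 40 to 160 mg/L, a sigmoid fit, and the lowest dose on its plateau. Spermidine or ornithine might help, but that is too uncertain for me to lower the dose untested.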